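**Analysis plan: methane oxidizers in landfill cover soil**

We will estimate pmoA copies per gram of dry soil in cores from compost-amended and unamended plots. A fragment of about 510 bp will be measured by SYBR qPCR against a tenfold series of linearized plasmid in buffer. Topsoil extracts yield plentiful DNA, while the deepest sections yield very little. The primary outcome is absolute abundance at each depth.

Standards and deep extracts will contain little total DNA, which can depress amplification of long targets. Slow standards would inflate topsoil estimates even with an acceptable calibration slope.

We will therefore add pUC19, checked for primer sites, to the common master mix for all wells, provisionally at 0.05 ng/µL final. Because support comes from a single laboratory and the benefit depends on the mix, we will first compare 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and both extract types.

Efficiency will be determined for individual wells. Fluorescence exported without baseline subtraction will be baselined in LinRegPCR, and log10 signal will be regressed on cycle over four to six exponential cycles. Percent efficiency equals 100 × (10^slope − 1). We will adopt the lowest dose that brings standards and extracts into agreement, with all at 70–110%.

Acceptance will also require negative blanks, unaltered melt peaks and stable estimates across a tenfold threshold range. Inhibition will be assessed separately, and known genomic DNA will serve as an accuracy control.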